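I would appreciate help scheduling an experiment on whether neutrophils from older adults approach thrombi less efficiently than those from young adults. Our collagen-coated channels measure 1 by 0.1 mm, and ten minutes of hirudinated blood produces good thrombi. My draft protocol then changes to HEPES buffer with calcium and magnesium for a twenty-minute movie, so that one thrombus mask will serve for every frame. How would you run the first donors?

Drop the buffer change and make the movie in flowing blood. Once blood is removed or flow stops, even healthy neutrophils slow and cease heading upstream, so both age groups could look impaired. Calcium and magnesium do not prevent this, probably because the guiding signal depends on continued thrombus growth.

Put 1 µM DiOC6 and 2 µg/mL Hoechst directly into the blood. Run 10 µL/min, which is 100 s⁻¹ in your channel, for all thirty minutes, loading 0.3 mL plus dead volume. Film the final twenty minutes, updating the mask as thrombi enlarge. Confirm upstream crawling in young donors before comparing ages.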